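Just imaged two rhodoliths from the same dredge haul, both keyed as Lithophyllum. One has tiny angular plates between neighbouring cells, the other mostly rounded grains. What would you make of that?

My best bet is that you imaged different tissues. The material between neighbouring cells is the calcified primary wall. In Lithophyllum its crystallites tend to be regular rhomboidal plates in the hypothallus, but often look granular in the perithallus and epithallus of the same plant. This may not hold in every species, so check both hypothallus and perithallus within each rhodolith. Two species remain possible, although close relatives such as L. racemus and L. pseudoracemus share the same crystallite shapes.

The next possibility is alteration. Dissolution or recrystallisation in dead or bored tissue may turn plates into rounded grains, and acid etching or unbuffered formalin can blunt them too. Check that both were collected alive and treated alike. Viewing conditions also matter, since plates resemble rods edge-on and can look granular when broken across or buried under a thick coating.

The quickest test is to make fresh longitudinal fractures through two or three well pigmented branches from each rhodolith. Mount them on one stub, apply a thin coat of about 5 nm, and compare walls between hypothallial filaments at 20,000 to 50,000 times. The basal layer is often hard to find in rhodoliths, so look for secondary hypothallus, the prostrate cells growing over a buried conceptacle roof. Look at about ten walls per piece, viewing the primary layer face-on and keeping it distinct from the radial secondary crystals and granular lumen lining. If both show plates there, grains elsewhere are no reason to separate them. If they differ consistently in the same tissue, the difference is probably biological. If shape changes with pitting or fracture angle, suspect preservation or preparation.

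If the difference holds up, sequence psbA from both, adding rbcL or COI if they come out close, and compare with sequences from type material where available. Put a clean tip from each imaged branch into silica gel before any bleaching or coating, because one rhodolith can carry several species. Should the DNA fail, compare tetrasporangial conceptacle dimensions and pore canal anatomy, and keep them as Lithophyllum sp. A and sp. B for now.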